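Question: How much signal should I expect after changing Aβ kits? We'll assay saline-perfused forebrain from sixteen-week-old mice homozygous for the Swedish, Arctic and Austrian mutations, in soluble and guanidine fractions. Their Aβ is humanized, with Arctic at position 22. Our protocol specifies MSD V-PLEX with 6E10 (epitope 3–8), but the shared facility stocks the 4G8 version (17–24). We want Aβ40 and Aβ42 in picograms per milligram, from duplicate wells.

Best answer: Interference from blood is a common fear when brain Aβ is scarce, but perfusion should take care of that.

Look instead at the overlap between a sequence change and an antibody's contact region. Any such overlap raises two separate questions: how little material the assay can distinguish from background, and whether it assigns that material the right concentration. Position alone answers neither. Some binding may persist, and performance also depends on how exposed the site is and which fragments the sample contains.

Since position 22 is inside the 4G8 epitope, you might predict a collapse in signal and refuse the facility's kit. You could then be turning down the better one. Conversely, a healthy signal might persuade you to trust concentrations that are too low.

For mice of this age and genotype, the reported ranking puts 4G8 ahead of 6E10 in sensitivity. Expect usable signal, but don't count on any particular gain. The claim comes from one group without supporting numbers, its cause is unknown, and it doesn't mean that 6E10 fails.

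Load the soluble fraction undiluted and the 5 M guanidine fraction at 1:20, with 250 mM guanidine in the latter's standards. If you can get both kits, titrate identical pools and prefer, for each peptide, the one that tolerates most dilution with good linearity and spike recovery. For picograms per milligram, build your curves from matching Arctic Aβ40 and Aβ42.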